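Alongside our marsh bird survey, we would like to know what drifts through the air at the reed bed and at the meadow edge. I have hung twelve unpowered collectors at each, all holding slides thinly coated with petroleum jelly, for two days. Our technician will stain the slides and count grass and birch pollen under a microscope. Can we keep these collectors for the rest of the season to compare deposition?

Yes, keep them. Greasy or adhesive collectors become a concern when airborne vertebrate DNA has to be extracted and amplified from them, and dry cotton gauze with DNeasy Blood & Tissue is then the better starting point. Your grains are identified by eye on the slide, so there is no extraction or PCR to go wrong, and the coating usefully holds them in place. Match height and exposure between habitats, scan the same area on every slide, and divide each count by that area and the days exposed. Compare habitats date by date.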